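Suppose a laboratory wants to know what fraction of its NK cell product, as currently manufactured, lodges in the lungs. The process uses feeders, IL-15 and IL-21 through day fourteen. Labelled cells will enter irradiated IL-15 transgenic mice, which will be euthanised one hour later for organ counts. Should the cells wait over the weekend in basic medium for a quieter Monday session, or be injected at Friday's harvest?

Cells taken straight from stimulation retain its effects, and these can intrude on whatever follows. NK cells expanded this way can cause donor-dependent weight loss in such mice over 24–48 hours, probably because they remain activated. Experiments lasting days or weeks therefore call for two to four days without cytokines before transfer.

For that illness to spoil a result, however, the experiment must last long enough for it to develop. These cells may well be activated, and may begin releasing IFN-γ, but the organs will be collected at one hour. Any influence of activation on lung trapping is a true property of the product being measured, whereas a weekend's wait would produce a different preparation. The laboratory should harvest, wash, label and inject on Friday.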